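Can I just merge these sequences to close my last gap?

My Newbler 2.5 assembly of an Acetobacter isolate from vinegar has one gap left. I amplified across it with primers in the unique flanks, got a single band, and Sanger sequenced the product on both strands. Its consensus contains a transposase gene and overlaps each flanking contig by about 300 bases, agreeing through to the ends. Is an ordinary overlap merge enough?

The ordinary approach is to require end-to-end overlaps and merge them, and its weakness appears when the bridge is a collapsed repeat contig. Such a contig is assembled from reads from several loci, and its tip may continue into the flank of only one. Elsewhere, a strict rule rejects a true join, and forcing the merge brings in foreign sequence. In that case you would accept the local match and trim the repeat's tip in favour of the flank.

Your bridge, however, is a single PCR product amplified from unique flanks. Its whole sequence comes from the locus you are closing, however many copies of the transposase lie elsewhere. The complete agreement at both ends is what you would expect, and there is no tip to remove.

So yes, merge as usual. Orient the Sanger consensus, align it to both contigs, and replace the Ns, writing each 300-base overlap only once. Check that the distance between the primers fits your band size, then remap your reads across the two joins as a routine check.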